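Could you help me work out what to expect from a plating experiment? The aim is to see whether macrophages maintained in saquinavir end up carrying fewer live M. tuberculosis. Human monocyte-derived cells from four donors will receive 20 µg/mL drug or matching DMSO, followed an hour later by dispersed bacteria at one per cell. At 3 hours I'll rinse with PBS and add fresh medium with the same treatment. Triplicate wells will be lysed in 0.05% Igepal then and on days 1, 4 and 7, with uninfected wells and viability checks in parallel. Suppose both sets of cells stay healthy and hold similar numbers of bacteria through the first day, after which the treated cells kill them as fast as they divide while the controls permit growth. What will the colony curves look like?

The two curves should overlap at 3 hours and day 1, then separate. On a plot of log CFU against time, the saquinavir curve will run roughly flat from day 1 onward, while the DMSO curve climbs. Plating counts the bacteria alive at each harvest, so killing that exactly balances division gives a plateau.

The main thing that could distort this is unequal loss of macrophages, since detached cells take their bacteria with them and can make a toxic drug look protective. You have stipulated that both sets stay healthy, and your viability checks will test that. Similar counts through day 1 also rule out reduced uptake as the explanation for the later gap.

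The expected picture therefore stands. If control bacteria show a net doubling every one to two days, a rough range for human macrophages, control counts will be about 3 to 8 times the treated counts on day 4 and about 8 to 60 times on day 7. Donors will differ in uptake and growth, so average the triplicates and compare log CFU within each donor, treating the four donors as your replicates.

Treated macrophages will end up carrying fewer live bacteria than controls, but about as many as they held on day 1. The flat line would look the same if the bacteria had simply stopped dividing, so describe the plating result as restriction of net growth.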